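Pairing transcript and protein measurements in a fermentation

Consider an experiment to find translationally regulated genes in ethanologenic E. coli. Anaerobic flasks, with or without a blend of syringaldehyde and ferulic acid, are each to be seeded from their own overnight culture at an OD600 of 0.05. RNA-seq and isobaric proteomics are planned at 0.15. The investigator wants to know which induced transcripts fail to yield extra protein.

First calculate the doublings as log2(harvest OD/starting OD). This design allows about 1.6, leaving a third of the biomass inherited. Messenger RNA is replaced within minutes, but most proteins persist until growth dilutes them.

At this stage most genes agree, yet frmA and sulfur assimilation transcripts rise while their proteins are plentiful in both conditions and hardly differ. In stationary phase, untreated cells express these genes more strongly than treated cells. If, as is likely, the control carries those proteins over from its overnight culture, a flat ratio can conceal ordinary translation in the treated flask.

Save both inocula and measure one or two discordant proteins in them by targeted assay. Add a harvest beyond fivefold growth, here above OD 0.25, and note its growth phase. Overall agreement is better by then, although sulfur assimilation genes remain discordant. Inspect abundances, and standardize RNA and protein log ratios separately to allow for isobaric compression.

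Report the early cases as transcript induction without a detectable protein difference at 1.6 doublings. Nominate translational candidates only where inoculum levels, compression and lag cannot explain the gap.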